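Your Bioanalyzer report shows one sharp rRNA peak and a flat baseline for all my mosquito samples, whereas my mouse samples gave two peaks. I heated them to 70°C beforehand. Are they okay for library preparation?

Yes, that is what intact mosquito RNA looks like. Most insects have a "hidden break" in their 28S rRNA, leaving two halves held together by base pairing. Heating to 70°C separates them, and both run almost on top of the 18S, giving one peak or a tight doublet. Mouse 28S lacks this break. Degradation would instead give a raised baseline and a smear of shorter fragments.

For library preparation:

1. Ignore the RIN and 28S:18S ratio, which assume an unbroken 28S. Tell your sequencing provider that this is insect RNA so they don't reject it.
2. Quantify by Qubit and check purity, aiming for an A260/280 near 2.0 and an A260/230 above about 1.8. Treat with DNase if you haven't already.
3. Use the same input across samples. For standard poly(A) libraries, 100 ng to 1 µg suits most kits.
4. Follow the fragmentation settings for intact RNA, since those for low RIN samples can leave your inserts too long.
5. If you are depleting rRNA, use probes matched to mosquitoes, because mammalian kits leave much of it behind.

There is no need to extract again. If anyone wants to see a conventional trace, run an aliquot that has never been heated, and the 28S peak should reappear.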